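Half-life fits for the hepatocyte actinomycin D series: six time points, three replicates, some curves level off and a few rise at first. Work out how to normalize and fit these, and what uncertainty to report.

Assuming qPCR, I'd normalize to two or three references verified as stable under actinomycin D, or a spike-in added per cell, then to time zero. Fit each replicate on the log scale with a free intercept, using half-life = ln(2)/k.

For curves that level off reproducibly above background, fit an exponential plus a constant, reporting the plateau and the decaying fraction's half-life. Early rises suggest delayed shutoff or a falling reference, so check raw Cq values. If it's a lag, start fitting after it, using a consistent rule and at least four points.

Report the geometric mean half-life, individual values and a 95% interval from the three log half-lives (mean ± 4.30 standard errors, back-transformed). For transcripts that never halve, report "longer than the time course."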